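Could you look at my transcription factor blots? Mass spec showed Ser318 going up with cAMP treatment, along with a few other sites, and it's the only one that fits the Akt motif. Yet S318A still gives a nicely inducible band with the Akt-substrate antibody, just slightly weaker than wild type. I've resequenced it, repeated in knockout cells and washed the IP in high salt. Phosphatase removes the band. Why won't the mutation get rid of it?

Most likely the antibody is also seeing one or more of your other induced sites. It recognises phospho-Ser/Thr with upstream basic residues, particularly arginine at minus three, and doesn't strictly require the Akt motif's arginine at minus five. PKA sites such as RRXS can qualify, and cAMP points that way. Ser318 may well contribute, but the others keep the band there when it's gone.

Go back through the other induced sites for nearby upstream basic residues, especially arginine at minus three, then scan the whole sequence, because tryptic digests often miss these basic stretches. Mutate the candidates singly and together in the S318A background, expecting to need several substitutions. Normalise to recovered protein and compare each mutant's stimulated-minus-basal signal with wild type's. Once induction reaches background, check that the combined mutant still folds and binds DNA.

While you clone, pretreat wild-type and S318A cells with 1 to 2 micromolar MK-2206 for an hour, and compare with PKA inhibition, ideally by expressing PKI, since H-89 also hits related kinases. Blot inputs for phospho-PRAS40 and phospho-VASP to confirm each worked. Loss with PKI alone points to PKA, which could be phosphorylating Ser318 too.

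The less likely explanation is a comigrating phosphoprotein that survives high salt. Boil the lysate in 1% SDS and dilute tenfold before the IP, or check that the band shifts with a larger tag. Your knockout experiment already excludes endogenous wild-type protein.

If the combined mutant still lights up, repeat the mass spec on it with a second protease. To follow Ser318 itself, use targeted mass spec or a site-specific antibody validated against S318A.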